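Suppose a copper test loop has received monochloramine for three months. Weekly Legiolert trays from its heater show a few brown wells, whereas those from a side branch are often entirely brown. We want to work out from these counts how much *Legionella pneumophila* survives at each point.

Wells turn brown through growth of either the target or an interfering bacterium. Colonization is local and persistent, so the true-positive fraction p may be high at the heater yet repeatedly low at the branch. Every tray therefore needs its own check before disposal or interpretation.

Test n random positives, large and small, by species-specific PCR under BSL-2 containment. All confirm with probability approximately p^n. Setting this to 0.05 gives the one-sided 95% lower bound, 0.05^(1/n), or 74% for ten. If any fail, test the rest and recalculate from confirmed wells, or report no concentration.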